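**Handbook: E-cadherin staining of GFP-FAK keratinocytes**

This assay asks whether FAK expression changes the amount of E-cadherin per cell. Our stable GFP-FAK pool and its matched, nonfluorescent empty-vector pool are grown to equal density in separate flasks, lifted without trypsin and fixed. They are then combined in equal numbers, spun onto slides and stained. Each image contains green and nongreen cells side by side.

Compare green with nongreen cells directly. Nongreen cells make a misleading baseline when they have lived beside expressing cells, whose influence can even reverse the apparent effect. These populations met only after fixation, so the nongreen cells already represent a separate control culture.

1. Image both populations with identical settings, so that intensities are comparable.
2. Subtract background and classify cells by GFP, which identifies their source flask.
3. Subtract mean nongreen from mean green E-cadherin intensity within each slide, since staining conditions are shared.
4. Repeat with independently grown cultures to estimate biological variation.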